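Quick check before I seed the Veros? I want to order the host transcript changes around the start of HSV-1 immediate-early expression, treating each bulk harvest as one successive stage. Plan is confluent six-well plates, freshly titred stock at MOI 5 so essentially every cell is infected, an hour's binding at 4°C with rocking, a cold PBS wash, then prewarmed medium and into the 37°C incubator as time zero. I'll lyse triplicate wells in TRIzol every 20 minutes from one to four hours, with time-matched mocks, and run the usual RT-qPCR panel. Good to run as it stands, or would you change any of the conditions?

At MOI 5, Poisson statistics leave under one percent of cells uninfected, so coverage is fine. Your mocks should account for most effects of chilling and changing medium, and TRIzol stops everything quickly compared with a 20 minute interval.

Treating each harvest as a stage asks for more, though: cells must begin immediate-early expression within roughly 20 minutes of one another. Cold binding aligns attachment, but the plate then needs minutes to tens of minutes to rewarm, and fusion, capsid transport, genome release and promoter activation each add a variable delay. Dose varies too, with about an eighth of cells receiving two or fewer infectious units and a similar share receiving eight or more. I'd expect onset to spread over an hour or more, covering at least three harvests. Faster warming would remove only part of that.

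Each lysate would therefore mix cells that haven't started, cells just starting and cells well beyond onset. A rising transcript could reflect more cells joining in, and a brief pulse could flatten away. Even apparent order can flip, because a strongly induced late response in the leading cells may become detectable before a modest early response across the well. Triplicates would reproduce that same mixture very nicely.

I'm fairly confident the spread exceeds your sampling interval, though I don't know its width in your Veros. The bulk series will give a valid population time course, but I wouldn't read it as successive stages. Keep the infection conditions and add matched wells for fixation, using single-molecule RNA FISH for ICP4 or ICP0 together with your key host transcripts. Base the fine ordering on how host signal relates to viral onset within individual cells, and use the qPCR for changes separated by more than the spread you see.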